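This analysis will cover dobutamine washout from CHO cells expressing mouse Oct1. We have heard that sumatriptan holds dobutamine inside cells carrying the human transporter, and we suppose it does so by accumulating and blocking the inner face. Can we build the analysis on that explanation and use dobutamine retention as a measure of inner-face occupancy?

Retention cannot be read as occupancy. Sumatriptan roughly doubles dobutamine retention in HEK293 cells overexpressing OCT1, but the mouse system needs checking. Inhibited export through the transporter is the likely cause, and inner-face block is only one possibility alongside an outer or allosteric site.

We will load expressing and empty-vector cells similarly, then measure dobutamine in cells and buffer at 0 and 2 minutes, with and without sumatriptan. Slowing confined to expressing cells shows that the transporter is needed, perhaps only for sumatriptan's entry. Our endpoint will be the treated-to-buffer retention ratio, with no binding site assigned.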